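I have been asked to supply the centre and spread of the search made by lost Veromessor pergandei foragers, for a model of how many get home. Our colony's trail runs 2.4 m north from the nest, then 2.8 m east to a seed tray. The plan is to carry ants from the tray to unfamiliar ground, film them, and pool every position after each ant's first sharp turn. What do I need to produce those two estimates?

Both estimates depend on which positions I call search, and the proposed cut comes too soon. On a route like ours, this species follows the outer leg's homeward bearing, turns roughly onto the inner leg's bearing, and scatters only after turning again. Path integration, the ant's running estimate of position, triggers that first switch, so it will happen without pheromone or a view of the corner. Pooling the directed stretch would pull my centre back along it and distort the spread.

I expect a westward run of about 1.4 to 2.1 m, then a southward one. The turn normally falls short of the bend, so I must judge by bearing.

First, I'll measure each leg's inbound bearing, length and width, with a bearing tolerance of ±arctan(half-width/length). I'll overlay the route on the test ground, putting the tray at the release point.

Next, I'll film each ant for five minutes to get past its second turn. I'll split paths at turns over 60° sustained for at least 20 cm, taking each segment's heading from its own start.

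Then I'll run a Rayleigh test on each segment, beginning with the second: Z = nr², with n ants and mean resultant length r. A small sample could hide direction, so a handful of ants won't do.

For directed segments, I'll compare the mean heading's 95% confidence interval with the bearings of both legs, the bend and the release point. I'll report its width, since a broad interval matches easily.

Finally, I'll calculate the bearing from each turning point to the overlaid nest as atan2(eastward offset, northward offset). A paired circular test against the ants' headings will distinguish retracing from direct homing.

Segments matching the route will count as reorientation. Only the probable search, where headings scatter or lead back towards release, will go into the model.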